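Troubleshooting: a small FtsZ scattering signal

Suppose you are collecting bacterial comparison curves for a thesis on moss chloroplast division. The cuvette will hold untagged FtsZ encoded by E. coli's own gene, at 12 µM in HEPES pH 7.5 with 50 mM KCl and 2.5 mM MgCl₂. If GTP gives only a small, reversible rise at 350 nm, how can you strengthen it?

Most people would lower the pH and add magnesium, and here that is correct. Acidifying backfires with recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, which precipitate at neutral or acidic pH or in higher salt and are assembled at pH 10 instead. Your cuvette contains the E. coli protein, which polymerizes well in conventional, mildly acidic buffer. Extra magnesium encourages its filaments to associate and scatter more light. Switch to 50 mM MES-KOH pH 6.5, 50 mM KCl and 10 mM MgCl₂, record a baseline, and start the reaction with 1 mM GTP.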